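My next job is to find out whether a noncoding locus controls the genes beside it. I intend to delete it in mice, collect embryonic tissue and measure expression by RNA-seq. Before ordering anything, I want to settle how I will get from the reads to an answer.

I need more than gene totals, which would hide transcripts lengthened by the deletion itself. In one mouse Hotair mutant, such a transcript reaches even the divergent neighbor.

I'll match both genotypes for stage, dissection and linked background, then plot strand-specific coverage from one flanking gene through the other, in tissue where a neighbor changes. If a sensitive look finds no extension, readthrough is unlikely. If mutant-only RNA runs into that neighbor, I'll list it as a possible cause, attribute the change to my allele, and leave the locus's normal role open.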